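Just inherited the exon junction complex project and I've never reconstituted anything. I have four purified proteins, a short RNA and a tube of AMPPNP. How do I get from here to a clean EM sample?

Mix everything with magnesium, let it assemble, and purify by gel filtration. I'm assuming you have eIF4A3, MAGOH, Y14 and CASC3 (MLN51), plus a single-stranded RNA of about 15 nucleotides.

Use RNase-free 20 mM HEPES pH 7.5, 150 mM NaCl, 5 mM MgCl2 and 1 mM DTT. If MAGOH and Y14 are separate, premix them equally. In 100 µL, combine 10 µM eIF4A3 with 12 µM of each partner, 15 µM RNA and 1 mM neutralized AMPPNP. Incubate for an hour at room temperature, then overnight at 4 °C. Prepare a control without RNA too.

Spin for ten minutes at top speed and run each over a Superdex 200 Increase. Look for an earlier peak than in the control, with higher A260/A280 and all four proteins on a 15% gel. If assembly is poor, try fresh AMPPNP, check the RNA on a urea gel, and make sure the protein stocks haven't added too much salt.

Take the peak fraction, add 0.1 mM AMPPNP, and check it by negative stain at 0.01 to 0.02 mg/mL. Once the particles look uniform, scale up and freeze fresh material at 0.5 to 1 mg/mL on glow-discharged holey gold grids. The minimal core is only around 100 kDa, so aim for thin ice. If it falls apart on freezing, try mild BS3 crosslinking.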